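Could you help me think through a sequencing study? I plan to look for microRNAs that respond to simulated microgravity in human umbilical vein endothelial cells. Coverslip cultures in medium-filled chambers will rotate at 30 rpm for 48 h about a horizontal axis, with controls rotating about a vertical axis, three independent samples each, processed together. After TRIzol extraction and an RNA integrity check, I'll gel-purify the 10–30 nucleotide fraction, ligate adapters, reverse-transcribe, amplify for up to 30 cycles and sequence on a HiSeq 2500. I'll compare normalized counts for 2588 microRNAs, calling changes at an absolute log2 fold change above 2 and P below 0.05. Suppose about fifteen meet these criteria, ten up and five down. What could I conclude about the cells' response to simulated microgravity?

I'll follow a microRNA from the coverslip to its count. Cells that detach take their RNA with them, so I am sampling those still attached. Bubbles could add shear that differs between rotation axes, although properly filled chambers and the rotating control should keep that modest. TRIzol can lose GC-poor microRNAs when input is low, which matters mainly if cell yields differ. The gel then retains RNA breakdown fragments alongside microRNAs, and ligation captures some sequences far better than others. Those sequence preferences are large, but I would expect them mostly to cancel when comparing the same microRNA across libraries processed together.

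Random loss doesn't cancel. A rare microRNA may survive extraction, gel recovery, ligation and reverse transcription as only a few molecules. Up to 30 PCR cycles, far more than the usual dozen or so, can turn these into convincing read counts, and without molecular barcodes I cannot tell copies from originals. Two surviving molecules against ten already exceeds the fourfold cutoff. That is unlikely to trouble abundant microRNAs, but much of the list of 2588 will be scarce or absent.

Then I reach the test. If roughly 500 to 1000 microRNAs are testable, an unadjusted P below 0.05 could admit roughly 25 to 50 by chance. The fold-change filter removes many, but preferentially keeps the noisy, rare ones. Chance and sampling could therefore plausibly supply much of a list of fifteen.

I would conclude that you have fifteen candidates, a substantial share of which will probably fail to reproduce in size or direction. The ten-to-five split says nothing about overall upregulation. I would filter out low counts, apply a count-based model with false discovery correction, and use fewer cycles with molecular barcodes. I would describe a microRNA as responding to clinorotation only after confirming it by RT-qPCR in fresh cultures.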